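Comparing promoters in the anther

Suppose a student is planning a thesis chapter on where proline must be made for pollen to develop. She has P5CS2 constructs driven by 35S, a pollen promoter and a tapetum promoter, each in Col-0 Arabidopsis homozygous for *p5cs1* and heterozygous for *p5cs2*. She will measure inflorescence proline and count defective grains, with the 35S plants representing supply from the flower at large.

An inflorescence proline value pools many tissues and depends on what they make and receive at flowering. In the 35S plants, expression and proline can start high and then decline, and normally watered flowers contain little proline. Grown that way, they cannot represent a well-supplied flower.

The student should retain these lines and apply 100 mM NaCl twice weekly from the beginning of flowering to the close of the experiment. Wild-type and untransformed mutant plants receive the same applications to account for the salt itself. The other constructs need no salt: expression in pollen rescues fully, and expression in the tapetum rescues partly.

Is the treatment sure to work? In this background, she can rely on it to bring floral proline to about the unstressed wild-type level without evidently worsening the pollen. It will not rescue that pollen, about half of which remains defective, and 35S is essentially inactive in the maturing grains. In other backgrounds, salt is only worth trying on a few plants, with a floral proline check. For this chapter, she should schedule it from the outset.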